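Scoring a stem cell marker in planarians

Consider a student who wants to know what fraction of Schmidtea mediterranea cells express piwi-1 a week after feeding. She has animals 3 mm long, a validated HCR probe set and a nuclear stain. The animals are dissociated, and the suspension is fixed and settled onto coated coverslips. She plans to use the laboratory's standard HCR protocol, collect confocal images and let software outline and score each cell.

Run the standard protocol as planned, with its ordinary permeabilization, followed by hybridization, washing and amplification. Extra treatment becomes necessary in intact planarians, where cells buried in tissue label dimly and unevenly. There, 30 minutes in DEEP-Clear S1 at 37°C after bleaching improves both depth and brightness, whereas proteinase K mainly helps penetration. This student's cells, however, are dissociated. No tissue lies between them and the reagents, and such cells label well without S1. She should set her threshold against a no-probe coverslip and divide the number of positive cells by the total number of nuclei.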